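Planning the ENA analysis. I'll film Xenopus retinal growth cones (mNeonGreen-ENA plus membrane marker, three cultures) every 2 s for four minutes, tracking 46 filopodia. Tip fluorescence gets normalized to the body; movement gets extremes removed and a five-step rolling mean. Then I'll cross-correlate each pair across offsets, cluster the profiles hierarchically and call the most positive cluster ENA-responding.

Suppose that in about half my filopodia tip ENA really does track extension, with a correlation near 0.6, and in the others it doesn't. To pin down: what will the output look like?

Four minutes at 2 s intervals gives about 120 points for a filopodium followed throughout. The five-step mean makes neighbouring movement values dependent, and fluorescence is probably autocorrelated too, leaving roughly 25 to 40 effectively independent observations. An uncoupled filopodium should therefore give correlations scattered around zero with a rough standard deviation of 0.15 to 0.2, while a coupled one should scatter around 0.6 by roughly 0.1 to 0.15.

One concern is that smoothing produces convincing chance humps, and clustering always yields a most positive group, even from noise. To dominate here, those humps would have to reach about 0.6 at similar offsets in many filopodia. The true signal lies three to four null standard deviations from zero, and chance peaks fall at scattered offsets, so this should cause only a few misassignments, mostly among short tracks.

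A second concern is that distant offsets contain mainly noise, which could dilute the differences used for clustering. This would matter if the offsets spanned much of the recording. Within roughly 20 to 30 s either side of zero, the shared peak should carry enough weight, provided the coupled filopodia have broadly similar delays.

The output should therefore be a heat map with a block of roughly 20 to 25 filopodia sharing a positive band near zero offset, or at their true delay, and a remaining block of weak, irregular profiles. The responding group's mean curve should peak near 0.6 and be at least about 10 s wide, partly because of smoothing, while the other mean stays near zero. The main dendrogram split should largely recover the real groups, although a finer cut would subdivide the responders and undercount them. Because the cluster is selected for high correlation, its significance should be assessed by repeating the whole procedure on time-shifted traces, rather than by testing it against the remainder.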